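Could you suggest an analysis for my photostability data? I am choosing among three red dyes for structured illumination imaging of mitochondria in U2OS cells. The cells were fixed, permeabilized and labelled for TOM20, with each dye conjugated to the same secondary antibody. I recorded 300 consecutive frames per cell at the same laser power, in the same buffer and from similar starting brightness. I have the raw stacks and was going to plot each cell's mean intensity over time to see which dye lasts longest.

Your plan is sound. Whole-cell intensity misleads in living cells when light-damaged mitochondria release dye that goes on fluorescing in the endoplasmic reticulum. That calls for measuring inside a fresh mitochondrial mask in every frame. Your cells are fixed and the dyes are attached to bound antibodies, so the label stays put and the cell's fading reflects loss of the signal you want.

1. Average the raw images belonging to each time point, since reconstruction may rescale intensities.
2. Draw one outline around each cell and another in a nearby empty area. Check that drift does not carry the cell outside its outline.
3. Measure the cell mean, C, and background mean, B, at every frame n.
4. Plot retention as [C(n) − B(n)]/[C(1) − B(1)].
5. Report frames to 20% loss and retention at frame 300, with the spread between cells. Both are useful because curves may separate late.

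Choose the dye that retains the most signal. The ranking applies to this buffer and illumination.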